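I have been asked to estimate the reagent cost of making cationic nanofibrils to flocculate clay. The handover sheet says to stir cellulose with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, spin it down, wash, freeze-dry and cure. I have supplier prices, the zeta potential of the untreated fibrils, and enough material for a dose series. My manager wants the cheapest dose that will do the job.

First I must move the reaction to pH 8 and give it 24 hours. With washing ahead of curing, pH 4 could leave every sample bare, probably because uncondensed silane rinses out. I would then be pricing reagent that went into the waste bottle.

I will use about 60 mmol/g as my reference. Lower doses are unproven, so I will prepare them alongside it, wash everything with ethanol, and cost the lowest that stays positive and settles the clay. I should also check dispersion, because pH 8 brings some aggregates.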